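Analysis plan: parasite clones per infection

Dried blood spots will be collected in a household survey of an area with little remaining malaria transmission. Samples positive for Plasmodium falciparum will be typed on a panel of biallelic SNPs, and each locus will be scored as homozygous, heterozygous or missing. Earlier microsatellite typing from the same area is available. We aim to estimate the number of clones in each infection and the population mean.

A quick run of THE REAL McCOIL's categorical method with a generous upper bound could report a dozen or more clones in single-clone infections, inflating the mean. Having no heterozygous calls does not reliably protect a sample, particularly one with many missing or minor-allele calls.

We will therefore set maxCOI to the highest clone count credibly supported by the microsatellite data, and keep the starting value, M0, within it. We will also confirm that each locus has calls from at least 20 infected samples, the default minimum.

For every sample, we will tabulate the fractions of missing, heterozygous and homozygous minor-allele calls. High estimates with little heterozygosity will be flagged as suspect.

Support for a tight cap comes from simulations in which the true maximum was known, and too low a cap hides complex infections. We will therefore repeat the fit with other caps and starting values, comparing individual estimates. The cap will be raised if samples reaching it have heterozygosity supporting more clones. Jumps in homozygous samples will be treated as artifacts.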